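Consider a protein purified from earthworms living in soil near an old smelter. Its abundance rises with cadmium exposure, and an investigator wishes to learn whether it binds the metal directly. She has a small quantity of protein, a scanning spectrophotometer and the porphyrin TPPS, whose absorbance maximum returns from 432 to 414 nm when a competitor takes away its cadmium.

Mixing these components in ordinary buffer can give a false negative. TPPS itself associates with proteins, probably through its sulfonate groups, and then absorbs at longer wavelengths. Dye that has lost its cadmium can thus pass for dye that still carries it. The essential additive is 0.1% SDS, which suppresses this association.

The complex is first formed from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0. SDS is added next, followed by protein at roughly 0.05 mg/mL. In a scan from 400 to 450 nm, binding appears as a transfer of absorbance from 432 to 414 nm relative to a blank lacking protein.

Lysozyme at 0.1 mg/mL provides a nonbinding control. EDTA provides a positive one, but it must also be tested together with the earthworm protein, since only that mixture shows whether released dye remains visible.

The recipe has been tried on few samples, and proteins are not guaranteed to stay folded in it. Hits and consequential negatives therefore deserve confirmation by detergent-free isothermal titration calorimetry.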